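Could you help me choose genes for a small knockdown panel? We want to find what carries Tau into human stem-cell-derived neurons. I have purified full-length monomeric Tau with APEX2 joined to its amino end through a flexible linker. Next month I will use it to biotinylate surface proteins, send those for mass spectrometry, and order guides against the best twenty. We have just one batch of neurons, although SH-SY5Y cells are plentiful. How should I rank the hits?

Your ranking will mean something only if the probe binds, and this one may not. APEX2 at Tau's amino end can wipe out surface binding while leaving the heparin-binding repeats intact, apparently because it shields a binding region near that end. You cannot assume that your linker prevents this. Mass spectrometry would still return names, and you could spend the whole panel on background proteins.

**Before using the neurons,** make Tau with APEX2 at the carboxyl end and treat that as your default. Purify it along with free APEX2, and compare both with your present protein on SH-SY5Y cells. Use an equimolar series spanning 200 nM, incubate in serum-free medium at 4 °C for 30 minutes, and rinse cold. Immunoblot the bound material and inputs, detecting the enzyme so that cellular Tau does not interfere. An activity readout also works if you normalize to each preparation's specific activity.

Subtract the free APEX2 signal from each fusion's signal, dose by dose, and take forward the construct whose difference grows. If just one stays level, suspect its tag. If both do, find out whether untagged Tau binds before blaming the cells. This pilot matters because the evidence covers only a single tag and cell line, and shielding remains an interpretation.

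**For the ranking,** label neurons using the successful construct, biotin-phenol, and peroxide, with parallel wells receiving free APEX2. Order the surface proteins by how strongly and consistently they are enriched over that control, and choose your twenty from the top.

**For the panel,** measure uptake of Tau without the enzyme after each knockdown. Include heparin-treated wells, since the contribution of heparan sulfate differs between cell types. Call a hit a receptor only once it also co-immunoprecipitates with enzyme-free Tau and its purified ectodomain binds Tau.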